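An electrophysiologist might naturally assume that a longer wait reveals a fuller response. Yet when trypsin activates sodium channels in mouse kidney tubules, the current peaks within minutes and then falls, probably as channels are broken down. Patience produces an underestimate.

An immunologist may similarly trust a dye that marks lung macrophages selectively at both ends of an experiment. During allergen challenge in between, however, dendritic cells can temporarily acquire it, possibly by eating labelled cells. In each case, the event of interest has faded by the final observation.

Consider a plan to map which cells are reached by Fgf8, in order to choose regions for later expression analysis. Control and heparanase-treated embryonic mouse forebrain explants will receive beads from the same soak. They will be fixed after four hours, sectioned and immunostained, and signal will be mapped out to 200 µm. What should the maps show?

One closing image is being asked to represent an entire exposure, although anything cleared in the meantime will be missing from it. Tissue Fgf8 resembles the passing current, and briefly exposed cells resemble the briefly dyed ones. The actual course has to be known from this system: controls settle within an hour, whereas the treated gradient exceeds them at one hour and nearly vanishes by four. The maps will wrongly suggest that treated cells were hardly reached.

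Nor can the fading be assigned wholly to the tissue, because identically loaded beads become unequal sources. By four hours, bead signal in treated explants has roughly halved. Prepare maps at one, two and four hours, processing the groups together. In each explant, quantify a thin band just inside the bead's perimeter, avoiding saturation and subtracting blank-bead background. Report any depletion, and compare the tissues at the earlier times when their beads still agree.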